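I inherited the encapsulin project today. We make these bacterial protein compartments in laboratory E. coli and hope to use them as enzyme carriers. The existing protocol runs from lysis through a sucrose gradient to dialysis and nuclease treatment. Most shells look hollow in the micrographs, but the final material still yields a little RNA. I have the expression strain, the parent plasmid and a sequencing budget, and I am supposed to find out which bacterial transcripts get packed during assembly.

The natural first move is to sequence the band and call whatever survived digestion cargo. But cellular complexes could sediment there and protect their own RNA. With such hollow shells, they might account for most of it. I need to see what that position contains when the cells make no shells.

1. I will process equal numbers of expressing and parent-plasmid cells side by side, with identical induction, on three separate occasions.

2. I will align the tubes and draw the control at exactly the depth of the shell band, even if it looks clear. Everything depends on this. Background changes along the gradient, so a second band needs a second control fraction. Neither buffer nor whole-cell RNA will do.

3. I will dialyze, digest, extract and sequence everything alike, writing down yields because autoscaling exaggerates faint traces.

4. I will test shells against controls in edgeR, where enrichment is approximately the ratio of their counts per million (CPM). My initial filters will be CPM above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean shell log2 CPM above 0.5. If controls give hits against each other, I will tighten these.

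5. I will measure candidates and rRNA by RT-qPCR from equal fraction volumes, since matching proportions can hide different amounts.

6. I will sequence total RNA from both cultures to see whether abundance or induction explains the hits.

7. I will inspect both fractions by electron microscopy for cellular complexes and score at least 100 shells per preparation as full, empty or indeterminate. If rebanding sharply lowers RNA per unit of shell protein, I will suspect carryover.

8. I will open the shells and redigest to test enclosure, treating the control too because disruption can also expose RNA in cellular complexes.

Unenriched RNA gets reported as indistinguishable from background, though random capture remains possible. This precaution rests on thin evidence from another system, so I must measure our background myself.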